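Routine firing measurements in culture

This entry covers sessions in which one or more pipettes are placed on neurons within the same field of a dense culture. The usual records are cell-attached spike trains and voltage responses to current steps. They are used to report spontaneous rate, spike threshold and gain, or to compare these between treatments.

1. Use minimal approach pressure. Approach and sealing mechanically evoke a calcium wave that heightens responding neighbors' excitability for minutes, even with bath-filled pipettes.
2. Write down when each seal or failed attempt occurs, because only the latest starts the clock.
3. Allow 10 minutes, and never fewer than 5, in every treatment group so the effect can fade. Unchanged input resistance does not justify starting sooner, as affected cells show it too.
4. Only then acquire spontaneous activity, cell-attached included, followed by steps. Earlier spikes from any nearby cell may be pipette-driven.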